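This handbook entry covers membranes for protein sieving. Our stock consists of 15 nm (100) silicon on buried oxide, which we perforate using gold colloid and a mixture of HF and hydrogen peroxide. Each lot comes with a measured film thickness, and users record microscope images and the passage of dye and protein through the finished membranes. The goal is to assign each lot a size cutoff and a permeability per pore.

Gold on ultrathin silicon can cut an opening less than 10 nm wide yet micrometers long. This happens with large particles at around 0.15 M peroxide, even though the bath satisfies the bulk rule that HF-rich mixtures drill straight. The oxide probably blocks downward progress while spare oxidant drives the gold sideways. Such slits invalidate cutoffs and permeabilities calculated for circular holes.

1. Set the peroxide to about 20 mM and the HF to about 19 M. This choice matters most for roundness. The proportions are 160 volumes of water, 320 of 49% HF and 1 of 30% peroxide, mixed just before use. Work under full HF precautions, because minor skin contact can kill.

2. Deposit 200 nm gold and count it in dark field. Particles exceeding 1.1 times the film thickness detach and leave 4–5 nm pores. Those between 0.8 and 1.1 times may lodge, and smaller ones sink through, leaving holes about 1.1 times their own diameter.

3. Shield exposed backside oxide, which HF attacks. Etch a test chip for about 60 seconds, using only 10–20 µL to limit the hazard.

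4. Inspect SEM fields several micrometers wide before taking close-ups, which can miss long cuts. If slits appear, repeat with half the peroxide at the same HF concentration.

5. Examine the oxide by differential interference contrast. Round through-pores produce circular undercuts, typically 200–300 nm across. Judge by these, since stray surface tracks also occur in sound lots.

6. Count undercuts and measure pore diameters by TEM. Confirm that the channels pass through the oxide, then divide membrane permeability by their number and compare protein passage with the diameters.

The peroxide setting rests on qualitative evidence with 18 nm films, so check every lot. Recalibrate for weaker HF, different doping or another catalyst. Avoid 5 nm films, which fragment.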